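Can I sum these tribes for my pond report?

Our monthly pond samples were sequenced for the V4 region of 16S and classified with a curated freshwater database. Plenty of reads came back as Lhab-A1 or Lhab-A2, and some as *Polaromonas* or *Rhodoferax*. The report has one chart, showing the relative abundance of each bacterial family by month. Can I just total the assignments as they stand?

Best answer: Yes, you can. Database alignments and labels become a concern when you need to distinguish closely related genera, where a few misaligned bases can change the name. Lhab-A2, for instance, apparently spans *Limnohabitans* and relatives of *Polaromonas*.

Your chart shows families, however, and all the groups you list fall within Comamonadaceae in that classification. Moving reads among them leaves the total unchanged, so realigning the references would gain you nothing. Sum the reads by family, divide by each sample's total bacterial reads, and state the database version.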